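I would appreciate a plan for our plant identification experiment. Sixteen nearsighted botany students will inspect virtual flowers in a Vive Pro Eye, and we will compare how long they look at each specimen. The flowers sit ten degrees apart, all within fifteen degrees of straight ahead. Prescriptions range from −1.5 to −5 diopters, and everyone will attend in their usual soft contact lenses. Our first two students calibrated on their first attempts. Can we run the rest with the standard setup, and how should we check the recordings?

Most people would fit the headset normally and run the built-in calibration, and that is the right choice here. Vision correction causes fitting trouble when glasses frames push the rubber light-blocking flaps against the headset lenses and cover the infrared illuminators. Your students wear contacts, so there are no frames to do that. Contact wearers generally track about as well as people who need no correction, and you have no reason to add special flap handling or recruit extra people because of their prescriptions.

1. Seat the headset comfortably, adjust the lens spacing, and confirm that the picture is sharp.
2. Run the standard calibration with the contacts in. If an attempt fails, reseat the headset and repeat it.
3. Present head-fixed validation targets covering the positions and depths of your flowers, for at least one and a half seconds each. Passing calibration does not establish accuracy for anyone.
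4. Drop the first half second of each target and keep the following second.
5. For every retained sample, calculate the angle between the gaze direction and the line from the eye to the target. Report its mean as accuracy and its standard deviation as precision.
6. Count consecutive samples with identical values, because some software repeats its last reading when it loses the eye. Review the left and right eyes individually, as the combined signal can mask a poor one.
7. Refit and recalibrate whenever the errors are large enough to confuse neighboring flowers.
8. Set the gaze region around each flower from your pilot validation data, then run the task and total the viewing time within each region.

Errors should be roughly a degree, somewhat smaller centrally and larger toward the edges of your layout. A spacing of ten degrees should leave ample room, and each student's validation will tell you whether it does.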